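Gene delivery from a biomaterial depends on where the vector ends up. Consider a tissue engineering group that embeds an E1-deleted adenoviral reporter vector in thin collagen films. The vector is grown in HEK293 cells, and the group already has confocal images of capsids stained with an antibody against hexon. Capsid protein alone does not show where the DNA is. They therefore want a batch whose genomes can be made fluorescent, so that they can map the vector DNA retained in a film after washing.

The producer cell determines the label. The customary analog, 5-ethynyl-2′-deoxycytidine (EdC), does not usefully label adenoviral DNA in HEK293 cells, even though the vector replicates. A film full of genomes would probably look empty.

Use 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). Intercalation into DNA greatly speeds this probe's reaction, so an ordinary tetrazine dye is no substitute.

First confirm on HEK293 coverslips that signal coincides with viral DNA-binding protein, titrating VdU up to 50 µM and checking infectious yield against unlabeled cultures. Then supply VdU from 4 hours after infection until harvest. Attach purified particles to polylysine coverslips, fix in 3% paraformaldehyde for 15 minutes, and quench in 25 mM ammonium chloride for 10 minutes. Immunostain hexon in far-red, and apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

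The labeled fraction equals probe-positive hexon spots divided by all hexon spots, with identically stained unlabeled particles defining the threshold. Performance in collagen needs its own check, so also stain films containing unlabeled vector.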